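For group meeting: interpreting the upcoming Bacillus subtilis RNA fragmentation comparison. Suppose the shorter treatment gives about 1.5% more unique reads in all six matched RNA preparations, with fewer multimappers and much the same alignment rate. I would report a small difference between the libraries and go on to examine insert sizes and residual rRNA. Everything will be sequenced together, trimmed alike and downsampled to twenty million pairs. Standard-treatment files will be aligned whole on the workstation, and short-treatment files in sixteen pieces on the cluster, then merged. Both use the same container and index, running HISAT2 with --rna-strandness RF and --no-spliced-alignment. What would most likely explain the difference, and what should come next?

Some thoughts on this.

Six matched preparations moving the same way make chance an unattractive explanation, and shared sequencing, trimming and depth remove most of the ordinary technical ones. That leaves treatment perfectly confounded with whole versus split alignment, so I need to ask whether a read's result can depend on the other reads in its file.

In HISAT2 it can. By default, the aligner remembers splice sites discovered in earlier reads and uses them to place later ones. A whole file accumulates more of that information than each of sixteen pieces, which could shift unique and multiple alignments despite an identical container and index. However, you are running with spliced alignment disabled, so there are no discovered junctions to pass along, and that route is closed. Tie breaking among equally good locations might change where a multimapper is placed, but it should not turn it into a unique read. With mates kept together and counts summed across the pieces, I expect the two workflows to be effectively equivalent.

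The libraries themselves offer a simpler account. Shorter fragmentation should leave longer inserts, which lose fewer bases to adapter trimming and are more likely to reach distinguishing sequence beside a repeat. That would move pairs from the multiple to the unique category while barely changing overall alignment. Bacillus subtilis also carries about ten very similar rRNA operons, so a slightly smaller share of residual rRNA would give the same pattern. The summary figures cannot separate these two, but your planned measurements can.

I am fairly confident that this would be a small, real library difference, most likely from longer inserts, a lower rRNA share or both. Report it as you intend and go on to insert sizes and residual rRNA. I see no need to realign first.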